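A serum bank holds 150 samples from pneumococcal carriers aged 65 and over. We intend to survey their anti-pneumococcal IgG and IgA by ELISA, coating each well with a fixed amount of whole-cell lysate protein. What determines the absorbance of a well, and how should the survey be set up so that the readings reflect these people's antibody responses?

Absorbance reflects bound antibody, summed over the antigens present. Each contribution requires both an antibody and its target, so a scarce target yields little signal even when antibody is plentiful. Fixing total protein leaves each target's share free to vary with growth conditions.

A low reading can therefore come from the coating. Indeed, older carriers' IgG and IgA generally bind mid-log broth lysate weakly, and bind biofilm lysate from a good biofilm former more strongly.

Accordingly, prepare both lysates, including a strong former such as TIGR4. Assay every sample on each at equal protein, and present both results for each isotype.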